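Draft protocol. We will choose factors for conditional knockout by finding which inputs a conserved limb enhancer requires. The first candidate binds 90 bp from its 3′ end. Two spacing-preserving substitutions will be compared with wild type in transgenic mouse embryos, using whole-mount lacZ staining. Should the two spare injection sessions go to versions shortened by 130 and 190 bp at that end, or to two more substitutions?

Comments. Every substitution leaves an altered piece among its working partners. Tests built alike can share an artifact, so their agreement may add little. Extra substitutions guard against accidentally creating a binding site, but all might derange the same protein complex and shut down an otherwise capable enhancer. You could spend a year breeding knockouts for an input that it can do without.

Substitutions can silence an enhancer that survives losing the site altogether, so revise as follows.

1. Use the spare sessions for the truncations. Record expressing embryos out of all transgenics, with pattern and strength.
2. If only the substitutions silence it, invert 50–80 bp around the site, with and without a substitution. Expression from both favors disruption.
3. Before dropping the candidate, particularly without rescue, mutate adjacent sites alone and with the substitution. Increased or recovered expression suggests that truncation hid a real activator by also removing a repressor.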